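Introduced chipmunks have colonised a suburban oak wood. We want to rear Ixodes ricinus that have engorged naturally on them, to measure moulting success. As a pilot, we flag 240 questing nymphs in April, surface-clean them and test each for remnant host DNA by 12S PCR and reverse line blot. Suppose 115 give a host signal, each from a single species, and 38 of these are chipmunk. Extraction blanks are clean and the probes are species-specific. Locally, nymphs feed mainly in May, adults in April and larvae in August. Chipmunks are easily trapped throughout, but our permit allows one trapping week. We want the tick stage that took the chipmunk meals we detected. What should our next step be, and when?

Start with what a questing nymph has already done. It hatched, fed once as a larva, dropped off and moulted, and it is now looking for its second meal. Any remnant host DNA inside it should therefore come from the larval meal. The 38 chipmunk signals, a third of the 115 identified, point to chipmunks feeding larvae, although you caught the ticks as nymphs.

Could the handling have put that DNA there? A flag sweeps up hair and droppings along with ticks, but you cleaned the surfaces. Cleaning solutions can spread or destroy DNA, but loss would give missing signals, and shared contamination should produce some mixtures, whereas every positive shows one species. Clean blanks argue against contaminated extraction reagents, and specific probes against confusion with native squirrels.

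Could these nymphs have bitten a chipmunk, been groomed off and resumed questing? That is possible occasionally, but April precedes their main feeding period, and interrupted meals should sometimes leave two host signals. It is a poor explanation for 38 ticks.

The 125 silent nymphs are unsurprising, because digestion and moulting degrade DNA. Unequal detection among hosts could distort the chipmunk share, but it cannot change which stage fed.

Now consider the calendar. Trapping in April would match your flagging date, and May would yield engorged nymphs, but neither targets the meal you detected. These ticks most likely fed the previous August, and you need a new cohort doing the same thing.

Use your trapping week in August to collect engorged larvae from chipmunks. Hold the animals in mesh-floored cages over water trays for the few days feeding takes, gather the larvae that detach naturally, and rear them to nymphs. Keep them humid, and allow for diapause before scoring a late moult as a failure. I am very confident about the stage, and reasonably confident that one August week will supply enough ticks.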